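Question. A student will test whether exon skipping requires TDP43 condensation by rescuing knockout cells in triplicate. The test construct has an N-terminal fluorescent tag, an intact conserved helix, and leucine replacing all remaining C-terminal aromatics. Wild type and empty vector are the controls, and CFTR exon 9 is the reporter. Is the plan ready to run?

Model answer. The plan treats chemically related residues as though they had one shared job. Wherever a substitution removes an additional interaction, its effects get assigned to the wrong function. A bacterial kinase illustrates this: replacing tyrosines to prevent phosphorylation can reverse the inferred effect, probably because a contact between subunits also breaks.

Here the extra casualties are two tryptophans beside the helix. Skipping will drop sharply, and condensation will wrongly appear necessary.

The construct therefore needs redesigning. The tryptophans support splicing although droplets can form without them, so preserving the helix alone offers too little protection. Substitute serine for just the phenylalanines of the disordered segments, which stops condensation and leaves splicing largely intact. Mutate the tryptophans separately, and measure both condensation and skipping at matched protein levels.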